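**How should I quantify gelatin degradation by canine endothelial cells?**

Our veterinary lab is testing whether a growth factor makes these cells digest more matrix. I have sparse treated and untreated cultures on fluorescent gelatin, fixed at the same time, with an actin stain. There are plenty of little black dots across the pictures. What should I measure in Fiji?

**Best answer:** Most people start with dark area under each cell, but that misses digestion by protease released on vesicles, which can change much more. Pooling everything dilutes the difference.

Make a filled actin mask. Report the percentage of cells with underlying dots, inside dots per degrading cell, and, separately, outside dots divided by cell-free area. Match cell densities and check against gelatin incubated without cells.

Then track live cells on that same gelatin. If the group with more outside dots is no faster, extra travel is an unlikely explanation, though secretion still needs direct evidence.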